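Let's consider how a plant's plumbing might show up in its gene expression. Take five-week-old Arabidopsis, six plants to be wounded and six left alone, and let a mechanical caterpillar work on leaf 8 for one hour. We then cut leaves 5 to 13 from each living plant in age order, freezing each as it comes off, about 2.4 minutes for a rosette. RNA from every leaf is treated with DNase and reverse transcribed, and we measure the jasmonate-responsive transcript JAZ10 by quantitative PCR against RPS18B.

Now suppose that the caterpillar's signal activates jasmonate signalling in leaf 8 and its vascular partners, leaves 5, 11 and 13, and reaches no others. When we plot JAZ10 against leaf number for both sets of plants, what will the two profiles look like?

The thing to check is the harvest, because cutting a leaf is itself a wound. Removing leaf 5 can send an electrical signal to its vascular partners within a minute or two, and later cuts do the same. Leaves taken last could therefore start responding while still attached, even in the controls, which might make JAZ10 climb with leaf number.

For that to show in your measurement, though, the signal must travel, jasmonoyl-isoleucine must accumulate, JAZ repressors must be degraded, and new transcript must build up. The longest interval available is 2.4 minutes, and most leaves have much less. That could matter for a hormone measurement, but a substantial rise in JAZ10 RNA takes roughly five to fifteen minutes or more. Freezing each leaf immediately stops the process, so any harvest contribution should be tiny beside an hour's response to the caterpillar. Basal expression may also vary with leaf age, but modestly compared with wound induction, and your controls give you that baseline leaf by leaf.

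I would expect the unwounded plants to give a low, nearly flat line from leaf 5 to leaf 13. The wounded plants should give a jagged profile with peaks at leaves 5, 8, 11 and 13. Leaf 8 will probably be highest, at roughly tens of times baseline or more, with its partners clearly raised, though not necessarily equally. Leaves 6, 7, 9, 10 and 12 should sit at about their control values, so the pattern will reflect the vascular connections.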